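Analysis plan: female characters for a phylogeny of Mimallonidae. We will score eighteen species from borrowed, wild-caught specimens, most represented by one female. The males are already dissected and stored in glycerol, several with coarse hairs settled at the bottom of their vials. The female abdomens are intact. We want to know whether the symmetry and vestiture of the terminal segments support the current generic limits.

The hairs in the male vials may be deciduous setae. Females can carry similar setae, apparently acquired in mating, in pouches beside the papillae anales. Extension can expel most of them, so a matrix scored from finished preparations could group species by handling or mating history.

Each macerated female will therefore be photographed while still retracted, before any brushing or flushing. We will take submerged, focus-stacked dorsal and ventral views, using dishes and tools reserved for females, and record pouch fullness on the animal's left and right. We will then extend slowly, save each side's contents separately, and repeat both views before cleaning.

Recovered setae will be compared with those of both sexes in length, thickness and shape. We will score them as female vestiture only where sockets indicate that they grew there. Symmetry will be scored from the pouch walls, since equal pouches look unequal when only one is filled.

The frequency of such loss is unknown, so we will check each pair of images and publish both states wherever they differ.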